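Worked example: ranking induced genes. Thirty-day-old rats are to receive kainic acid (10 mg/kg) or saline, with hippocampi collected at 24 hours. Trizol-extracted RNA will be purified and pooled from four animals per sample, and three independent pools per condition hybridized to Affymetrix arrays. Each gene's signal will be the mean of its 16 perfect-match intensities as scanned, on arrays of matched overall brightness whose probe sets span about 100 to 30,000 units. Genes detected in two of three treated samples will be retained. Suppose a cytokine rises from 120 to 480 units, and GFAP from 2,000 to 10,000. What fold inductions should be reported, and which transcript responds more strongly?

The raw ratios, 4-fold for the cytokine and 5-fold for GFAP, should not be reported as fold inductions. GFAP is induced about 5-fold, but the cytokine probably responds much more strongly in relative terms.

Perfect-match intensities as scanned include optical background and nonspecific hybridization. The dimmest probe sets read about 100 units, which gives a rough estimate of that floor. Subtracting it makes the cytokine ratio (480 − 100)/(120 − 100) = 19, whereas GFAP becomes (10,000 − 100)/(2,000 − 100) = 5.2. Matching overall brightness does not remove this additive background, and neither does filtering for detection in treated samples.

The cytokine's figure is very uncertain because its baseline is barely above the floor. A background of 80 would give 10-fold, and one of 110 would give 37-fold. However, any background above about 30 units puts it ahead of GFAP.

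Reprocess the arrays with background correction, report the cytokine as strongly induced from a near-background baseline, and use quantitative RT-PCR if its exact fold change is needed.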